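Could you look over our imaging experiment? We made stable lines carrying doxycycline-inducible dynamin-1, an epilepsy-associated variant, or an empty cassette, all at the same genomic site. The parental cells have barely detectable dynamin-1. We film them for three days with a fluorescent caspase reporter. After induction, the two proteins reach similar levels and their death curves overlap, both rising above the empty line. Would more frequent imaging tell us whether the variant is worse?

Before collecting more frames, blot for dynamin-2. This widely expressed paralog does much the same job, so inducing normal dynamin-1 might overload the cells. The curves could then overlap even if the variant kills for a different reason.

If dynamin-2 is plentiful, split each of your three lines between control and dynamin-2 siRNA, and add doxycycline to all six groups 24 hours later. Cells need dynamin for endocytosis, so find a partial depletion that keeps the empty line healthy. Use sister wells to check that depletion lasts through filming and induction remains matched.

Choose an endpoint beforehand, such as the fraction still alive at 48 hours. Divide it by the empty line's value under the same siRNA, and test the line-by-siRNA interaction over separate runs.

A wild-type curve that drops to baseline while the variant curve stays high argues for acquired toxicity. If neither drops, recheck depletion and titrate doxycycline. I am extrapolating from sparse evidence on another protein, so verify any separation with another siRNA and in patient-derived and corrected neurons.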